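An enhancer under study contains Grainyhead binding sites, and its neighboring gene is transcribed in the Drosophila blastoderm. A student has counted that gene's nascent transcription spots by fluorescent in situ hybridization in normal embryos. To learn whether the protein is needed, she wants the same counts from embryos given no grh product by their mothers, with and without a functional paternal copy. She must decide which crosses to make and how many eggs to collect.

Make the germline clones over FRT42D ubi-GFP and keep only embryos that do not fluoresce. The customary alternative yields nothing, because the common 2R ovoD chromosome is lethal in combination with grh alleles. An insertion in grh is the likely, unconfirmed explanation.

The selection follows from how eggs are made. Heat-shocking hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae produces some germ cells with two mutant arms and no GFP gene. Every other germ cell retains GFP, and its nurse cells supply the egg whichever chromosome survives meiosis. With non-GFP fathers, an unlit embryo therefore identifies a mutant clone. Pick these manually before fixation.

If a pilot gives an unlit fraction f and a fraction s recovered at the right stage, screening N embryos supplies N × f × s. Obtaining T therefore requires N = T/(f × s).

Fathers of genotype grh/CyO, ftz-lacZ transmit the balancer half the time. If it is detected with probability d, the unstained fraction is 1 − d/2. Without maternal grh, d may approach zero, leaving nearly everything unstained although only half are null. Assign zygotic genotypes only with a marker validated in this background.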